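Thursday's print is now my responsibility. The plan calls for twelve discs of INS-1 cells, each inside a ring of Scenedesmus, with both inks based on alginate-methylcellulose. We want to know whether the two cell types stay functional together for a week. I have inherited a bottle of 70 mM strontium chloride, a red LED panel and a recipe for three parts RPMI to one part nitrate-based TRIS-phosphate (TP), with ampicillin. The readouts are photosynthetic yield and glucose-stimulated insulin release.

The recipe looks kind to both partners, which makes it tempting to pipette it on as soon as the gels set. Yet that very move can leave the algae dead a few days later, with no warning on Thursday.

So I need plain TP and a timer in the hood. After ten minutes of crosslinking, I will aspirate the strontium, flood the whole print with TP at once, and wait five full minutes before changing to the mixture. Half a minute would leave most of the photosynthetic activity lost. Nobody knows why the pause works, so I won't substitute an untested buffer.

Should I worry about strontium phosphate precipitating? TP carries less phosphate than RPMI does, so that is no reason to skip it.

I will print spares to transfer directly, plus rings to keep in TP, and follow colour and yield on days one, four and seven. If the soaked rings start low, I will check dissolved oxygen before giving up. Beta cells reportedly tolerate the soak, but I will stain for viability with and without it, since an insulin stimulation index can look respectable with most cells dead.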